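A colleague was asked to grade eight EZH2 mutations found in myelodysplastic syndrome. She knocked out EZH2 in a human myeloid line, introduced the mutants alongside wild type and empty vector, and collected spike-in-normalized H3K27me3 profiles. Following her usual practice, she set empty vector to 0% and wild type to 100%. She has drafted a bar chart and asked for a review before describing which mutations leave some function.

As drawn, the chart could label weak mutants as inactive and inactive ones as dominant negative. EZH2 loss can raise EZH1 protein, while rescue lowers it again whether the added enzyme works or not. Empty-vector cells thus appear to have a compensating background that rescued cells lack. If they sat a tenth of the way from true zero to wild type, a mutant with 10% activity would score nothing, and an inactive one would score about −11%.

The essential repair is to define zero with catalytically dead EZH2. She should rerun the experiment as follows.

1. Make an active-site substitution that spares binding surfaces, such as Y731F, checking the isoform's numbering.
2. Prepare dead, wild-type, mutant, empty-vector and control-guide arms together in bulk cells.
3. Sort on a linked fluorescent marker for matched, near-endogenous expression. A workable schedule is to deliver guide and rescue together, sort on day 7 and harvest on day 14.
4. Verify expression by western blot and assembly by co-immunoprecipitation for all constructs, including the dead one. Blot EZH1 in every arm.
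5. Obtain S, the spike-in-normalized signal over one fixed set of targets.
6. Within each independent replicate, compute 100 × (S_mutant − S_dead)/(S_WT − S_dead).
7. Plot empty vector as its own bar. A positive value is compatible with a successful knockout.

Wild-type rescue should resemble the control-guide cells, and EZH1 should be similar across rescues. An unstable or non-assembling mutant may leave EZH1 elevated and look partly active, so she should flag it and compare it with empty vector. Nor does zero prove a broken active site, since defective nucleosome contact can look the same.

The baseline gap is known from just one line, and EZH1's role is inferred from correlation. If her two baselines coincide, either is acceptable. Broad calls of defective versus normal may survive anyway, but claims about residual function depend on this check.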